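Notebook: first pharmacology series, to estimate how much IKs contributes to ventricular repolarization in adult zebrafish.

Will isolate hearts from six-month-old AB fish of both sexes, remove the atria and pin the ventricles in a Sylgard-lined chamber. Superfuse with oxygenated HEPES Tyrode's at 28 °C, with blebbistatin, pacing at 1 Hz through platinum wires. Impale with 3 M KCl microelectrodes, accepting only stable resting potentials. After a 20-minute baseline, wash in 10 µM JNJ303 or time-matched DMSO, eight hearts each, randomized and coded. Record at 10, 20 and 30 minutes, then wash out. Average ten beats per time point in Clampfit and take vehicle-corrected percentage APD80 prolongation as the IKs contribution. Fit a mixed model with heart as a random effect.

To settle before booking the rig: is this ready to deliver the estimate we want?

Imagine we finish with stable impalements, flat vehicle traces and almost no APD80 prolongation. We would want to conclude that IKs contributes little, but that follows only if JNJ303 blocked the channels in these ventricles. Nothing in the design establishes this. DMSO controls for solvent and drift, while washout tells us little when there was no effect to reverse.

Would clear prolongation be any safer to interpret? Only if a drug characterized on mammalian channels hits the same target, and nothing else, in fish. Principles cannot settle that, but measurements with JNJ303 in zebrafish, though few so far, indicate that it barely blocks their KCNQ1/KCNE1 channels and still prolongs APD80 by around 15% at 10 µM. Our likely result is thus a convincing, probably off-target effect that we would label IKs.

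The smallest check costs no extra hearts: calculate APD80 minus APD25 from the same traces. If that interval lengthens beyond vehicle, late repolarization has slowed, as IKs block predicts, although IKr block would do this too. If APD25 grows while the interval stays flat, as is typical with JNJ303, the delay arises early and cannot be assigned to IKs.

The series is not ready as written. We should replace JNJ303 with 100 µM chromanol 293B, which blocks the zebrafish channels, and make lengthening of that late interval a condition for reporting an IKs contribution.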